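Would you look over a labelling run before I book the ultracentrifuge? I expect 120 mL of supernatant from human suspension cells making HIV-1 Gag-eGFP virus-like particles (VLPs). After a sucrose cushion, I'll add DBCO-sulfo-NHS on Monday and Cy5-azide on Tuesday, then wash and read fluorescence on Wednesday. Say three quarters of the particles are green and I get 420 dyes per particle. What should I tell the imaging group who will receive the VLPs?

A quick note saying "420 dyes per VLP" would credit the wrong particles. Your non-green quarter counts as extracellular vesicles, and with this preparation and chemistry they take most of the dye. Expect detectable Cy5 on only about 5% of VLPs.

**Beforehand:** Harvest vesicles from cells given a noncoding plasmid. Adjust your main stock to 1.22 × 10^12 particles/mL and, for a one-quarter vesicle share, the mock to 3.05 × 10^11.

**Monday:** Start triplicates of each in 82.6 μM DBCO-sulfo-NHS, plus tubes without it. Agitate for 24 hours in pH 7.4 PBS at 37 °C.

**Tuesday:** Add 35 μM Cy5-azide for 12 hours.

**Wednesday:** Spin through 30% sucrose, count again, and determine Cy5 from standards, less the no-DBCO background. Your supposed figures give 420 ÷ 0.25, or 1,680 dyes per vesicle. A similar mock value, which I expect, means vesicles alone can supply the signal.

**Thursday:** Score double-coloured particles at super-resolution, keeping peaks over 200 nm apart separate.

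Tell the imaging group "420 dyes averaged over all particles", and give them Thursday's percentage of labelled VLPs.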